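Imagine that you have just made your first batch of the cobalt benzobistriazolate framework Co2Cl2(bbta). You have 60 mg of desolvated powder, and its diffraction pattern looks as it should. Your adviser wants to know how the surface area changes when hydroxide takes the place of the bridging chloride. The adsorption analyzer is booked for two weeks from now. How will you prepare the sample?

A rushed answer could blame the new bridges for surface area that was really lost to contamination. You follow the published KOH treatment, the chlorine disappears, the framework peaks survive, and you declare victory. But both observations can hold while cobalt hydroxide accumulates in your powder, probably because strong base removes cobalt from the linker. If a fifth of the mass is nonporous, you lose about a fifth of your area per gram.

So use a weak base, and plenty of it. Cover your 60 mg with 60 mL of one molar aqueous ammonia for 24 hours at room temperature. Filter and renew the solution until you have done three soaks. Hydroxide stays at a few millimolar, while the ammonia keeps making more.

Follow with three daily water soaks, a methanol rinse, and twelve hours under vacuum at 160 °C. Keep the product under nitrogen.

Not every lab sees the same outcome, so test yours. Analyze for chlorine, search the diffraction pattern for Co(OH)2, and check whether carbon and nitrogen run low.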